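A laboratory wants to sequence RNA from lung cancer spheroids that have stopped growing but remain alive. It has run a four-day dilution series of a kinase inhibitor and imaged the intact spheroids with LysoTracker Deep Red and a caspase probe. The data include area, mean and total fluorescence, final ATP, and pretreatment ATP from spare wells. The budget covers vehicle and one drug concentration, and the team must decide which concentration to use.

Begin with total fluorescence, T = A × M, where A is area and M is mean intensity. Dividing by vehicle values gives T/T₀ = (A/A₀) × (M/M₀).

Deep Red accumulates in living outer tissue. Under arrest, the controls outgrow the treated spheroids, so the first factor falls well below one while the second rises only slightly. Their product falls. Under killing, stained tissue is lost and the product falls further. Total fluorescence therefore follows viability, as ATP does.

A senescence peak would require brightening to outweigh the size deficit, which is not expected within four days. Choosing the dose with the highest total would thus select nearly unaffected spheroids. Arrest lies on the descending curve, near the bottom of the first step if there are two.

Plot T/T₀ against dose and check it against normalized ATP, because evidence across models is thin and drugs that act on lysosomes may break the relationship. Locate the dose where final ATP equals pretreatment ATP. Sequence at or just below it, provided the spheroids are intact, with preserved mean intensity and little caspase signal.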